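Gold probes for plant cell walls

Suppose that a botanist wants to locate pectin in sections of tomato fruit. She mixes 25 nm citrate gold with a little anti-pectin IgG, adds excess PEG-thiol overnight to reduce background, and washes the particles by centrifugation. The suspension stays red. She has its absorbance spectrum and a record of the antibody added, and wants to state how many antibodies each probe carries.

Input cannot establish loading. Overnight excess thiol and washing can leave adsorbed antibody undetectable, probably through displacement, even when it was added first and below saturation.

Anchor it instead. React IgG with 2.5 equivalents of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate (pH 8.6, overnight, 4 °C), incubate with bare gold for two hours, then backfill and wash. Expect roughly half to remain. Strip with DTT and hot SDS, quantify against gel standards, and divide moles of antibody by moles of particles. Laboratories report mixed outcomes, so check unmodified IgG alongside.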